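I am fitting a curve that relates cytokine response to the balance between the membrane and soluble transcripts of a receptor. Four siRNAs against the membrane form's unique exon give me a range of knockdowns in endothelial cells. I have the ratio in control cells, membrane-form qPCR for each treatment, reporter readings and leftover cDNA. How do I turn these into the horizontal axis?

Scaling the control ratio by knockdown alone could misplace your points and even reorder them. The soluble transcript may reproducibly rise with one siRNA and fall with another despite matching neither, usually changing less than the target. Measure it in every sample. Calculate membrane level T and soluble level S as 2^(−ΔΔCt) against the non-targeting control, then plot the control ratio multiplied by T/S. Shift sizes cannot be predicted, so confirm them against control variation in three independent transfections. Also plot the response against T and S separately before crediting the balance.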